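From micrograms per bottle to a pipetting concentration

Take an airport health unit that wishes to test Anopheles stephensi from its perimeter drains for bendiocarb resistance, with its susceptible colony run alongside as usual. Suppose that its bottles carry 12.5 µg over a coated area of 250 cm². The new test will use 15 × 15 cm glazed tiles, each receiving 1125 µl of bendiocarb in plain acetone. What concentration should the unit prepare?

Mortality in either assay comes from contact with the residue left when the solvent evaporates. A mass m spread over a bottle area A leaves a surface dose D = m/A. A volume V at concentration c, spread over a tile area S, leaves cV/S. If equal surface doses kill about equally well, we can equate the two, giving c = mS/(AV).

That premise fails in An. stephensi for clothianidin, imidacloprid and flupyradifurone applied with the adjuvant MERO. They are up to about 200 times less potent on tiles, and each needs its own susceptible-colony tile curve at 2000 ppm MERO. Here, however, the residue is bendiocarb from acetone alone, which shows no comparable gap between the formats. The ordinary conversion therefore applies.

The bottle dose is 0.0125 mg divided by 0.025 m², or 0.5 mg/m². A tile covers 0.0225 m² and so needs 0.01125 mg. Dividing by 1.125 ml gives c = 0.01 mg/ml.

The unit should prepare bendiocarb at 10 µg/ml, spread 1125 µl on each tile and run the test as planned.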